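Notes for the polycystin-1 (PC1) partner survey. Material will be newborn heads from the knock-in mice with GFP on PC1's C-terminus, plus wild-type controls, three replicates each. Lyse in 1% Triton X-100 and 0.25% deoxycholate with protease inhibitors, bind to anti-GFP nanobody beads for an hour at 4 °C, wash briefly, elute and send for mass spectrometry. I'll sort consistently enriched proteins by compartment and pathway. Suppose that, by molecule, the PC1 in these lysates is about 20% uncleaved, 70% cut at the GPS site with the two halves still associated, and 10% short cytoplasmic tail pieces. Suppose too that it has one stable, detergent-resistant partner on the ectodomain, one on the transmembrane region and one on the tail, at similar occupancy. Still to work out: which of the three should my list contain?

Let's draw 100 tagged molecules and follow what the beads collect. The nanobody binds GFP, and the mass spectrometer sees peptides from anything that stays attached. Our 20 uncleaved molecules bring all three regions. Our 70 GPS-cleaved molecules do too, because the ectodomain remains associated with the membrane-spanning half. The last ten bring only the tail.

Could tail fragments skew the list? We have 100 tails against 90 transmembrane regions and 90 ectodomains, an advantage of only about 1.1-fold. Even if short pieces were captured three times as efficiently, we would have just 120 against 90. They would have to dominate the captured material to hide the other partners.

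Could we lose the ectodomain during handling? Its attachment is noncovalent, but the cleaved GAIN domain grips the remaining strand tightly, and mild detergent, an hour in the cold and brief washes should preserve it. The uncleaved fifth would retain it regardless, and PC1 ectodomain peptides in the eluate will show us that it came along.

If a protein were merely sticking to the beads, we would see similar amounts in wild-type controls, whereas these stable partners should be enriched in the knock-in.

We should therefore expect all three partners on the list, recovered at roughly 0.9 to 0.9 to 1 by molecule for ectodomain, transmembrane region and tail. Their measured intensities may differ with size and peptide detectability, but the tag's position should not exclude any of them.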